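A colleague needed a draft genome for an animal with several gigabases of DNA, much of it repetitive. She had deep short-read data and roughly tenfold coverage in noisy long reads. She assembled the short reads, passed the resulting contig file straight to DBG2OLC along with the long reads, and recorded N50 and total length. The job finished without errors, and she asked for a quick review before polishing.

I would rerun this with selected contigs before polishing. DBG2OLC finds overlaps between long reads through the contigs they share, and the complete file contains many poor anchors. Collapsed repeats connect unrelated reads, shallow contigs are often errors, and tiny ones offer few informative k-mers.

Plot each contig's depth against its length, and find the band where the long contigs gather. That marks single-copy depth, usually below nominal coverage. Retain contigs over about 300 bp within the band, starting at half to 1.5 times its centre. Try a lower floor if the animal is heterozygous or has single-copy sex chromosomes.

This may remove most contigs and around two fifths of their bases. The assembly can nevertheless become longer and more contiguous, because the long reads still carry the discarded sequence.

Rerun with `LD 0` to rebuild the compressed reads, leaving the assembly parameters alone. Evidence for the gain is limited, so use the existing run as your control. Compare N50 and length together, then check BUSCO and short-read mapping, since misjoins and duplication can inflate those figures.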